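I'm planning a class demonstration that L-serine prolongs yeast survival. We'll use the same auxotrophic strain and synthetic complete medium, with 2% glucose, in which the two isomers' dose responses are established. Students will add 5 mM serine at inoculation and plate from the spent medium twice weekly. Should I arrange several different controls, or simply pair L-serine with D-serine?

Relying on one supposedly inactive analogue always makes me pause, because any push it gives in the treatment's direction gets subtracted from the answer. In gene-silencing screens, a control RNA can itself dim the reporter, so hits that dim it equally pass as harmless. D-serine causes similar trouble at 10–30 mM, where it prolongs survival and makes L-serine's benefit look smaller.

The analogue has to be active at the dose used, however. Yours is 5 mM, and in that very strain and medium, cultures given 5 mM D-serine age like untreated ones, while those given L-serine live longer.

Go with the simple pairing. Set up three flasks per isomer at 5 mM, plate them on the same days, and have students read the difference in mean lifespan as L-serine's benefit.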